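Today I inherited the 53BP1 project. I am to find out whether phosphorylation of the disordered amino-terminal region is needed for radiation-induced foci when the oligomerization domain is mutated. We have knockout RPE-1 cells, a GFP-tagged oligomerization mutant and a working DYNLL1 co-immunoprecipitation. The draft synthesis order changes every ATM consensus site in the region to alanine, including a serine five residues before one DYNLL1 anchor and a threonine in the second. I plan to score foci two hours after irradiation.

That serine is close enough to lie in the strand DYNLL1 grips, although it is outside the anchor. Replacing it can weaken binding and add to the effect of replacing the threonine. With oligomerization gone, I could lose foci through poor binding and wrongly credit ATM.

I will revise the order to leave both anchors, at least five residues before each and a little sequence after each untouched, including anything borderline. Changing the adjacent glutamines is no safe shortcut. Separately, I will make the serine mutant, the threonine mutant and the double.

Each gets compared with the parent and a mutant lacking both anchors, all in the oligomerization-defective backbone. I must quantify the pull-downs, since a surviving band can accompany failed recruitment.

I will also compare binding with and without irradiation. No change would favour direct weakening, but that flanking contact is inferred, so I will check unphosphorylated wild-type and mutant fragments too.

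Normal foci from the revised construct would clear only the sites I removed. Fewer foci alongside weaker binding would leave phosphorylation's role unsettled.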